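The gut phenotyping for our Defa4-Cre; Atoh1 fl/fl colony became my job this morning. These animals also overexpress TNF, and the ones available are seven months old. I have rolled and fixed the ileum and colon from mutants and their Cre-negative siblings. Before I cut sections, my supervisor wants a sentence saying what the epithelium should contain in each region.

Age decides my answer. The driver suggests only Paneth loss, but by seven months this cross can lose the other Atoh1-dependent lineages in the small intestine. I will write, "Expect mainly enterocytes in the ileum, with Paneth, goblet and enteroendocrine cells depleted, and all normal lineages in the colon."

That rests on little evidence, so I will count lysozyme, MUC2 and chromogranin A staining against the siblings, scoring DCLK1 separately because ileal tuft cells may persist. Any Paneth-specific claim will need younger mice, checked the same way.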